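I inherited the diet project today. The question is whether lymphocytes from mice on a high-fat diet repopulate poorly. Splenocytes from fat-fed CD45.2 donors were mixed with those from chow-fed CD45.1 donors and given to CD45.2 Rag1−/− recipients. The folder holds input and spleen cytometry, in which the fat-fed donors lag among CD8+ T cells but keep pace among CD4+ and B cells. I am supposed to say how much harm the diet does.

What would chow-fed CD45.2 cells have done? I can't assume a tie. In these hosts, ordinary CD45.1 CD8+ cells can end up two to ten times as abundant as their CD45.2 partners while CD4+ and B cells stay level. Our whole pattern could appear without the diet, in every recipient.

So each repeat needs an arm with chow-fed CD45.2 littermates against the same CD45.1 suspension, with hosts, sex, cell dose and harvest day matched. For each mouse and lineage, I'll divide the final CD45.2/CD45.1 ratio by the injected ratio and take log2. The fat-fed mean minus the chow-fed mean is my diet effect, provided diet and background effects multiply. I'll block by experiment for the confidence interval.

Could I just subtract a typical bias from the old data? No, it varies too much, and it has been described by only one laboratory. I need ours.

If a difference remains, I'll feed the diet to CD45.1 donors instead and check counts, division and death. For now, my summary will say that the CD8+ deficit is confounded with congenic background.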